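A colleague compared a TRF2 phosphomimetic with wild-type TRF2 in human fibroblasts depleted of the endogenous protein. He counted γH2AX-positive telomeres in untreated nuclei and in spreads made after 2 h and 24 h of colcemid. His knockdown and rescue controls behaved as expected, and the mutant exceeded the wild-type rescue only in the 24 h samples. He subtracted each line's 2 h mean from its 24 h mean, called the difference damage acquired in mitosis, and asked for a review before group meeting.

The subtraction is reasonable for this allele. It goes wrong when a mutant loses protection sooner than the usual four hours or so of arrest, as some single TRF2 substitutions appear to do. Mitotic foci then enter the 2 h baseline and are mistaken for interphase damage. That is why each allele needs its own count of untreated nuclei: normal nuclei together with elevated 2 h spreads reveal the early onset.

Here, however, the mutant separates from the wild-type rescue only at 24 h. There is no early excess to misassign, and the working controls show that the nuclear assay could have detected an interphase defect. Deprotection in this line still requires prolonged arrest.

He should go ahead, calculating the 24 h mean minus the 2 h mean within each biological replicate and comparing those differences between lines. As usual, the control cells belong on the same slide, because overexpressed wild-type TRF2 suppresses foci even at 24 h and the mutant may simply permit the normal arrest response. His analysis needs no correction.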